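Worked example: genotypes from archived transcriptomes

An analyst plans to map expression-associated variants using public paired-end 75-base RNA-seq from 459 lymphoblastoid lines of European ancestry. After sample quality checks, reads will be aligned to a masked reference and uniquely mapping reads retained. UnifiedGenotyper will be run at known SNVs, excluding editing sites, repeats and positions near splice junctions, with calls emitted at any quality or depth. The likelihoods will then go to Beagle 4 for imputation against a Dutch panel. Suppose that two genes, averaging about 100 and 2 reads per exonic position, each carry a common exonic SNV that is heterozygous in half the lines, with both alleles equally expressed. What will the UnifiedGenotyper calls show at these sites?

Let's start with one heterozygous line and treat each read as a coin toss between its two alleles. At 100 reads, we expect about 50 of each, and the chance of missing either is negligible. At exactly two reads, both come from the same allele half the time, even with perfectly balanced expression.

Depth also varies around its mean. Using a rough Poisson model with a mean of two, each allele contributes one read on average and has about a 63% chance of appearing. We therefore see both alleles in about 40% of heterozygotes, only one in about 47%, and neither in about 14%. When only one appears, the best-supported genotype is generally homozygous, although the likelihoods leave heterozygosity quite plausible. Because we emit calls at any quality or depth, those weak calls stay in the output. This is a large effect, and real variation in library size and expression will probably worsen it.

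Could reference mapping bias matter as much? We have masked the reference and excluded troublesome positions, so any residual bias should be small. It would have to be extreme to hide an allele among 100 reads.

We should therefore see nearly perfect calls in the highly expressed gene, with about half the lines heterozygous. In the weak gene, roughly 14% of lines will have no call, and over half of the covered true heterozygotes will be miscalled as homozygous. Only about 20% of all lines, or 23% of called lines, will appear heterozygous, producing a spurious departure from Hardy–Weinberg proportions. True homozygotes with reads will mostly be right.

We should pass the likelihoods to Beagle as planned, since informative neighbouring sites can recover some genotypes, and then use dosages filtered on imputation quality. Mapping with the raw calls would be misleading because their errors depend on expression itself.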